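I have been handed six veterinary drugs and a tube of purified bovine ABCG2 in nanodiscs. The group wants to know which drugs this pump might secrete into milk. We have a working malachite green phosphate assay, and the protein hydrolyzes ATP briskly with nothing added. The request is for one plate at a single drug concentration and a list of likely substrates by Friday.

My first thought is to list whatever raises the rate. But what am I comparing against? If a fraction f of the pumps carries drug, I measure roughly (1 − f) × v_empty + f × v_loaded. With a fast empty cycle, real cargo could pull that average down.

Human ABCG2 does this with topotecan, which stimulates in liposomes yet slows hydrolysis in nanodiscs, probably by delaying closure. Estrone-3-sulfate still stimulates in discs, so I should allow for movement in either direction. I cannot assume the cow protein matches, or predict the direction from drug size.

I will therefore put solvent, each drug, a known stimulator and a known inhibitor on the same plate, and follow up decreases as seriously as increases. Next come concentration series, a second reconstitution and a repeat in proteoliposomes, with absolute rates recorded throughout.

Friday's list will say "raises," "lowers" or "no change," with nothing excluded. I will call a drug a substrate only after measuring its own ATP-dependent uptake into vesicles.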